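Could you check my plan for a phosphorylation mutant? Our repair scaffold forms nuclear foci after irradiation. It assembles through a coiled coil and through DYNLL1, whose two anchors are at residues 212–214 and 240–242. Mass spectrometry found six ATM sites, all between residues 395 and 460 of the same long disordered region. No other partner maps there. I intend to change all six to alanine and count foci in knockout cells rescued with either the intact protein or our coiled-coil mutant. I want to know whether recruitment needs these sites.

Go ahead with the single six-alanine mutant.

The thing to check in a design like this is whether any substitution falls within the stretch that a partner grips. DYNLL1 holds about eight residues, mostly upstream of its three-residue anchor, so an alanine even five residues before an anchor can weaken binding and imitate a need for phosphorylation. Such sites have to be left out of the main mutant and tested separately. Allowing five residues upstream and two downstream, your footprints are 207–216 and 235–244. Your nearest site is about 150 residues beyond them, so there is nothing to hold back.

1. Introduce all six alanines into both the intact protein and the coiled-coil mutant, and verify the constructs by sequencing.
2. Express each beside its own parent in the knockout cells, with an empty-vector control. Confirm similar protein levels and nuclear localization.
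3. Fix untreated and irradiated cells at matched times. Count foci blind, using the same thresholds throughout, in at least three independent experiments.
4. Compare each mutant with its parent, treating the experiment as the replicate. Pay particular attention to the coiled-coil mutant pair, because an intact second assembly route can conceal a defect.
5. Treat the parents with an ATM inhibitor in parallel, remembering that this also affects other proteins at the break.

If foci are normal in both backbones, the six sites are dispensable for focus formation under your conditions. If foci fall while expression and localization hold, the sites matter, and lost phosphorylation is a reasonable working explanation. Follow it up as you would for any alanine mutant: confirm that the sites are phosphorylated when foci appear, see whether the inhibitor result agrees, and restore sites in groups to find those responsible.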